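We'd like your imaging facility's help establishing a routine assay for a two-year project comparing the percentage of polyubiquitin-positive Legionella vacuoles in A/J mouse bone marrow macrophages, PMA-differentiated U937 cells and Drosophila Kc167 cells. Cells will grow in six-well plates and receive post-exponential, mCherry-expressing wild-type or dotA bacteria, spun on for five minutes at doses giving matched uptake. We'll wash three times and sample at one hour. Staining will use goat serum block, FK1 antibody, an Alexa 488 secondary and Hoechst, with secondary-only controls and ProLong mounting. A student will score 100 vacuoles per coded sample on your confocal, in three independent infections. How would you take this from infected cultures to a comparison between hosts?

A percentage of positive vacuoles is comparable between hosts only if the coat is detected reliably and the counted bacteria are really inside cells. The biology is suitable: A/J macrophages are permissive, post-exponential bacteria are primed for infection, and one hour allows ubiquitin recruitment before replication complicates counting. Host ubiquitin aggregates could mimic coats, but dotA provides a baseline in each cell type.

Washing and matched uptake help with the bacterial count, but would a real coat be equally visible in each host? FK1 binds polyubiquitin throughout the cell, and a ring is scored only when it exceeds its surroundings. A host with brighter cytosol could therefore score low despite normal recruitment. Secondary-only controls would miss this because the signal depends on FK1, and dotA would simply look negative. Laboratories differ on whether masking occurs in U937 cells, and it is unconfirmed in Kc167, so it needs checking locally.

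Begin with a pilot on coated coverslips, fixing and staining intact cells of all three hosts and imaging rims and cytosol at identical, unsaturated settings. If wild type is clearly distinguishable from dotA in each, score intact cells as planned. If bright cytosol obscures the rings, break all three hosts gently without detergent, with protease and deubiquitinase inhibitors, and spin the postnuclear supernatants onto coverslips. Stain and score 100 vacuoles identified by a membrane marker. Until then, report the obscured host as unassessable, without claiming reduced recruitment.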